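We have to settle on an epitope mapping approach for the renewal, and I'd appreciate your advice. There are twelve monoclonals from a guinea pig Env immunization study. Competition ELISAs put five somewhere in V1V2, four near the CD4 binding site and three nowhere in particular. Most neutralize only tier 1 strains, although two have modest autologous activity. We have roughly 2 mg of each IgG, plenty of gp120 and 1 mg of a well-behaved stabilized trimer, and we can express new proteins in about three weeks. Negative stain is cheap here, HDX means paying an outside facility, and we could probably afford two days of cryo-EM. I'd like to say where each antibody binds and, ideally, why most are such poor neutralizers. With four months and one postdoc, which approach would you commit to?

I would commit to gp120 binding and mutagenesis for all twelve, add negative stain for those that form complexes, and save cryo-EM for the two autologous neutralizers. Most of the others probably recognize surfaces hidden on closed Env, so trimer imaging alone could leave them unmapped. Showing that occlusion would also explain their poor neutralization.

1. In weeks 1 to 3, compare binding to gp120 and trimer, with and without soluble CD4, by BLI or capture ELISA. Avoid coating trimer directly, which distorts it. Include PGT145, VRC01, F105 and 19b as controls. Test overlapping peptides and denatured gp120, especially for the three unassigned antibodies, where V3, C1, C5 and gp41 are worth checking.

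2. Start expression immediately of more trimer, a V1V2 scaffold, V1V2 and V3 deletions, D368R and about a dozen targeted gp120 mutants, including ones that fill the strain's glycan holes. Check folding with a conformational antibody.

3. In weeks 3 to 8, screen the mutants and make Fab from 1 mg of each priority IgG, piloting the digest first. For negative stain, incubate 10 to 15 µg of trimer with a sixfold molar excess of Fab, so even twelve complexes use under 200 µg. Image trimer nonbinders on gp120, with a noncompeting reference Fab for orientation. If a V2 Fab appears only on loose protomers, test neutralization of a virus lacking the apex-stabilizing N156 glycan. A clear gain suggests it needs a more open trimer, and an N156Q version of yours may give intact complexes. Check that mutant's PGT145 binding before purifying with it, and confirm trimers by EM before adding Fab.

4. In weeks 8 to 12, collect cryo-EM data on the two neutralizers, provided negative stain shows good occupancy. Allow 200 to 300 µg of trimer each and screen grids beforehand. If they don't compete, one combined complex could give both epitopes.

5. Keep the last month for processing, writing and confirming key contacts with mutant pseudoviruses, made in advance.

I would pay for HDX only if an important antibody binds gp120 well but defeats both peptides and mutants. If cryo-EM disappoints, negative stain plus mutagenesis is enough for a renewal. Your strongest figure may well be trimer binding relative to gp120, plotted against autologous neutralization.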